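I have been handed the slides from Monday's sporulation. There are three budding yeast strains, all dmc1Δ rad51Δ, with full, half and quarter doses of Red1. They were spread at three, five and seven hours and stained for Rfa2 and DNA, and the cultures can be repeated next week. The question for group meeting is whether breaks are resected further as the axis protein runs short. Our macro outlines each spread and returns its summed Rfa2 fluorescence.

The macro would count everything bright as single-stranded DNA. But RPA also forms large clumps where DAPI is weak, even in rad50S cells, whose breaks go unresected. Clumps get commoner as Red1 drops, so they alone could give me the expected trend.

I need to repeat this with a rad50S partner for each dose. I'll use Zip1-positive nuclei from times before spindles separate, since the quarter-dose strain won't arrest.

My chromatin mask must keep its holes. I'll set clump cutoffs for large area and low DAPI on the rad50S slides, apply them blind, and report clump frequency in at least 100 nuclei per strain. Clumpy nuclei stay in. On chromatin outside clumps, I'll take summed intensity minus retained area times background per pixel.

This masking is unvalidated, so I'll believe it only if rad50S falls near baseline and the differences survive shifted cutoffs. The claim about length has to come from a hotspot Southern: signal above the parental band as a fraction of the lane, minus time zero, with break levels measured separately.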